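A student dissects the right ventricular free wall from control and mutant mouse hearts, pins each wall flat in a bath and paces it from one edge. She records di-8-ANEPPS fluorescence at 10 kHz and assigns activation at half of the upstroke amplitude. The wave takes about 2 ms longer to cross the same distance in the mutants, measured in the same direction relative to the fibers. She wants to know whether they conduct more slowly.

**1. What should she establish first?**

She should establish which tissue supplies the light. In an intact mouse heart paced from the left ventricle, the septum probably contributes fluorescence through the thin right wall. Upstrokes there can gain a slow second phase, making half-amplitude times about 2 ms late. Her walls have been dissected free, so there is no septum beneath them.

**2. Does she need a different timing criterion?**

She does not. Timing by the derivative peak helps when a second phase inflates the amplitude, but the suspected source of that phase is absent here. Her dye and sampling rate resolve the upstroke, and the half-amplitude crossing is accurate for uniform rises. Her ordinary check of trace quality is enough.

**3. How should she finish the analysis?**

She should keep her activation times, divide the distance along the direction of propagation by the transit time, and compare velocities between genotypes with each animal as one replicate. If the difference holds up against the variation among animals, she can report slower conduction in the mutant walls.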